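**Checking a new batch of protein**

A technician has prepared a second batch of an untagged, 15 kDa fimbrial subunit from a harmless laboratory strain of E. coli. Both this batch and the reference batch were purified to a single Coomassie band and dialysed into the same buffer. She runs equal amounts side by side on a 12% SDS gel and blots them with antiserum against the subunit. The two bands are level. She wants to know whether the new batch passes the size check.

Rushing to declare this comparison invalid would hold up a good batch. Direct alignment can mislead when one sample is whole-cell lysate, which can slow a small protein and leave it above an identical pure standard. That case calls for a standard mixed into lysate lacking the target. Here, however, both samples are purified and share a buffer, so neither lane contains lysate to cause a shift. The technician should compare the bands directly, as usual. They align and react with the antiserum, so the batch passes the size check.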